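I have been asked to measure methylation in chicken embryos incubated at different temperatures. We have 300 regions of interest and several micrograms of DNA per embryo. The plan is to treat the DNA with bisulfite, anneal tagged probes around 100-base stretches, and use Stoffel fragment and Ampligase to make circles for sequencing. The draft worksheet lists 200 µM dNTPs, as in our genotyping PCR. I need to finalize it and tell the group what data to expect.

The detail that stands out is the 200 µM borrowed from PCR. That is thousands of times the 5–50 nM at which I should start this gap fill. Although enzyme kinetics favor abundance, extra nucleotide can lower the proportion of circles with inserts. Ligation arm displacement or extension of misbound probes could be responsible, but neither explanation is established.

Does a small bird genome change the budget? I get roughly 85,000 copies in 100 ng, so copies × regions × gap length comes to about 4 fmol. A 25 µL reaction holds 125 fmol even at 5 nM, which is plenty.

I begin with the probes, preferring low-GC, CpG-poor arms near 28 nucleotides and swapping out CpG-dense regions, which capture badly. Each tube gets 100 ng of converted DNA and every probe at 25 pM. After denaturation, it spends an hour at 54 °C followed by an hour at 50 °C.

Next I add preheated fill mix. The final 25 µL contains 0.5× Ampligase buffer, 375 mM betaine, 1 mM NAD+, 1.25 U Ampligase, 5 U Stoffel fragment and 50 nM dNTPs. I leave it at 50 °C for 16 hours, resisting any urge to finish that afternoon.

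Low dNTP has not been best in everyone's hands, and I cannot assume it transfers to chicken. Before committing the embryos, I will run all 300 probes in six tubes, pairing 5, 50 and 500 nM with 50 and 53 °C.

Only sequencing can rank them, since empty products count toward yield. I will tally inserts, empties with fewer than five intervening bases, unrelated reads and mismatched arm pairs, then adopt the insert-rich condition with the broadest coverage. Finally, I will deduplicate by tag and check methylation independently.

The group should expect perhaps 150 usable regions from this unbalanced pool. Needing all 300 would point us toward multiplex amplicons.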